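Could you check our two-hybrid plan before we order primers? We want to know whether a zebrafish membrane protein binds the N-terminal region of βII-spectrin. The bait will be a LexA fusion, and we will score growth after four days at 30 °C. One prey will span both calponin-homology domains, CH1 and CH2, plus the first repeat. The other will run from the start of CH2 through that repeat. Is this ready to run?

Not quite. Both preys carry one domain whole, so they share anything inhibitory inside it. A retained piece can suppress what its neighbours could do alone, and then a shorter fragment outperforms a longer one. People truncating proteins sometimes find that partial deletions kill function while a bigger deletion restores some, possibly because the leftover interferes.

Your shared piece is CH2, and two blank plates could make you discard a real partner. In mouse βII-spectrin, removing CH1 is not enough: deleting the first CH2 helix too can turn barely detectable binding into a strong signal, probably by unmasking the site.

That is only a suspicion for zebrafish, so test it. Align your sequence with mouse residues 185–411 and add that prey, deliberately starting inside CH2. Compare it with your intact-CH2 prey across 0–200 mM 3-aminotriazole, including 1, 2, 5 and 10 mM. If the helix inhibits, the shorter prey should tolerate more.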